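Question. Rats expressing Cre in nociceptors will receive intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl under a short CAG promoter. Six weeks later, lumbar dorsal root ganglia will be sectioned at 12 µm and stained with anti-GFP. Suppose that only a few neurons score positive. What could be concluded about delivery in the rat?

Model answer. Most people would ask whether the tissue was taken too early, but six weeks is ordinarily ample for AAV9 expression.

The weaker point is that cells are counted by a label attached to a protein that may be scarce. When each cell holds little of it, expressing cells merge with background, and the count depends on where the cutoff falls. In mouse ganglia, tagged GluCl can be too faint to score even with antibodies, probably because a channel fusion accumulates less than soluble GFP. The same should be suspected in rats, where it would make adequate delivery look like failure.

Poor delivery therefore cannot yet be concluded. Count the tag's mRNA by amplified in situ hybridisation, which doesn't depend on protein abundance. Run an eGFP probe, which also recognises YFP, and call neurons positive above the mean plus two standard deviations of matching negative-probe sections. Score at least 300 per rat, and measure leak in injected Cre-negative littermates. Stain neighbouring sections with the antibody: if it is missing cells, hybridisation should find clearly more.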